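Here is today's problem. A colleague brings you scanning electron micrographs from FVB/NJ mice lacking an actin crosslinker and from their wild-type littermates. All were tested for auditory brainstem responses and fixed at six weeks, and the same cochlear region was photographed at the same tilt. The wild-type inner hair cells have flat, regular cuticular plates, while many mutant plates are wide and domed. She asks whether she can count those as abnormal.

The usual approach is to take the regular young adult surface as normal and count departures from it, and its flaw appears when you carry that standard into older animals. In FVB/NJ mice, wild-type plates can enlarge and gain a little knob by about four months, although the animals hear well. That observation comes from one colony, and the exact onset is uncertain. Still, at such ages you would need equally old controls, and sections through doubtful plates, to tell aging from swelling.

Now, how old are her mice? They are six weeks old, within the period when normal plates look regular. Her controls are littermates fixed at that same age, and you can see that their plates are flat. Age cannot explain this difference. So tell her yes, and let her score in the ordinary way.

She should begin by setting the normal range of apical area and shape from her wild-type images. Next she should code the files to hide genotype, and record area and doming for every clearly visible inner hair cell. For each mouse, she divides the number of cells with abnormal plates by the number examined. She then makes a separate count of fused or disarrayed bundles and calculates that fraction too. Finally, she compares genotypes using the mouse as the unit, because cells from one ear are not independent.

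If she wants to connect structure with hearing, she can plot each fraction against the loss of response amplitude at the frequency that this region serves. Keep the two plots apart, since a misshapen plate need not mean a weak response.

Does she need an older reference series, or transmission electron microscopy to rule out aging? She does not. Sections could later tell her what has happened inside the domes, but the images she already has can answer the question she asked.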